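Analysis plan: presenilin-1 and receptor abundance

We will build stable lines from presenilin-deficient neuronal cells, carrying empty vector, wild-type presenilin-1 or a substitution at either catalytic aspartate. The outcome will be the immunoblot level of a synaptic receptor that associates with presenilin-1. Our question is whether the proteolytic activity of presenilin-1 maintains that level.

A quick reading would take low receptor in both mutant lines as proof that cleavage is needed, when it shows only that the aspartates are. In the related protease SPPL2c, either aspartate mutation weakens binding to Frey and prevents its rise on coexpression, whereas an inactive PAL-motif mutant preserves the rise. Our own view is that the aspartates hold Frey where it escapes degradation. Presenilin-1 need not behave alike, but the design must allow for it.

We will therefore add a PAL-mutant line with both aspartates intact. It will qualify only if it fails to cleave a known substrate, such as Notch. Otherwise we will try another substitution. Receptor levels will be compared across replicate lines with similar presenilin expression.

If any inactive mutant maintains the receptor, we will reject a requirement for cleavage. If all fail, we will favor proteolysis only where co-immunoprecipitation confirms retained receptor binding. The panel will go forward for analysis once it includes a verified inactive line that keeps both aspartates.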